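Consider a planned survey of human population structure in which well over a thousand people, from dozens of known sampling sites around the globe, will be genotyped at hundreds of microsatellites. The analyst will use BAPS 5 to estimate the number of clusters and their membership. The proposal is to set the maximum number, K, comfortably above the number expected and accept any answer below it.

**1. Why is an answer below the ceiling not enough?**

The ceiling tells you which partitions are allowed, but the program still has to find a good one, and its success depends on where it starts. In large, worldwide human microsatellite datasets, BAPS 5 misses better-scoring partitions when K is small or moderate. About half the clusters can go missing while the result appears to have room to spare.

**2. How can the analyst obtain a score that the search should reach?**

The analyst should first cluster whole sampling sites. For about 80 sites, one recipe is to make ten runs at K = 30 and save the partition with the greatest log marginal likelihood (logML), along with that value.

Placing sites in clusters also places all their members in clusters. The score can therefore be compared directly with individual-level scores, as long as both analyses use the same people, loci and model. Under the default uniform prior, if the individual search is allowed that many clusters and still scores lower, it has missed the optimum. Reaching the score is a minimum requirement and does not prove that the optimum has been found.

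**3. How should the individuals then be clustered, and which result should be reported?**

The site solution needs refining, because moving individual people can improve it. Where the implementation allows, the analyst should start individual clustering from that solution at K = 30. In these data, this gives the same answer as a default search with a very high ceiling.

Otherwise, the analyst should raise K into the high hundreds, exceeding half the number of people if necessary. Both routes take the score above the site benchmark. Progress must be judged by logML, since additional clusters turn up before the gap closes. If the score is still below the benchmark, K should go higher. If it matches or beats the benchmark, the best individual partition should be reported.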